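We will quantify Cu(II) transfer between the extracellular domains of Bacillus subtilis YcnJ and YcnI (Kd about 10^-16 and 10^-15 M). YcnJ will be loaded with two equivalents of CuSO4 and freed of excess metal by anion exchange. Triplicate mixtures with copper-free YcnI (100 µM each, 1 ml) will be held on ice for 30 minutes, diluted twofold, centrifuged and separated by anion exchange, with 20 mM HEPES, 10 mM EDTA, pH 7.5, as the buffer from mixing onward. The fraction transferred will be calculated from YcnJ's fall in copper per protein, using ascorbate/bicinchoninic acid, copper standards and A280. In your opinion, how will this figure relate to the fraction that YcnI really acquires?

Measuring transfer by loss from the donor assumes that the acceptor is the only place the copper can go. Here the buffer offers another. At pH 7.5, EDTA binds Cu(II) with an effective Kd of roughly 10^-16 M, about as tightly as YcnJ and ten times more tightly than YcnI, and it is in hundredfold excess over each protein.

Could YcnJ simply shed its copper during handling? In plain HEPES, such tight binding would make that loss negligible. With 10 mM EDTA, however, the rough equilibrium distribution is 99% on EDTA, 1% on YcnJ and 0.1% on YcnI. Thirty minutes on ice may not reach equilibrium, so the extent of stripping cannot be predicted from affinities alone. But EDTA can take copper from accessible sites by direct ligand exchange, exposure continues through chromatography, and any copper that reaches YcnI is vulnerable too. Twofold dilution leaves the competition no more favourable.

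I therefore expect your figure to overestimate what YcnI acquires, possibly enormously. YcnJ could lose most of its copper while YcnI ends up nearly empty, and triplicates would reproduce the same bias.

Omit EDTA from mixing onward, which also avoids its interference with the bicinchoninic acid assay. Process loaded YcnJ alone in parallel, and measure copper in both protein peaks to check that loss matches gain. Without EDTA, your affinities predict roughly a quarter transferred at equilibrium, assuming one site per protein.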